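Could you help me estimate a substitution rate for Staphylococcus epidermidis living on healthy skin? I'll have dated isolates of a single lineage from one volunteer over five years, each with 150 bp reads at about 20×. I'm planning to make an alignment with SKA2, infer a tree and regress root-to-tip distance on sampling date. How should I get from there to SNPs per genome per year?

The usual default build risks flattening your slope, because its minimum k-mer count of 5 removes real variants along with errors. For simulated pneumococcal and tuberculosis reads at your depth, only about a third of SNPs survive, against roughly 90% with a count of 3. Choose a lower value from `ska cov` on your least-covered isolates, and compare it with 5 on a few. Once missing sites decline and `ska nk` totals approach genome size, rebuild all isolates with that `--min-count`. Infer the tree from this build, scale its branches to SNPs, and report the regression slope.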